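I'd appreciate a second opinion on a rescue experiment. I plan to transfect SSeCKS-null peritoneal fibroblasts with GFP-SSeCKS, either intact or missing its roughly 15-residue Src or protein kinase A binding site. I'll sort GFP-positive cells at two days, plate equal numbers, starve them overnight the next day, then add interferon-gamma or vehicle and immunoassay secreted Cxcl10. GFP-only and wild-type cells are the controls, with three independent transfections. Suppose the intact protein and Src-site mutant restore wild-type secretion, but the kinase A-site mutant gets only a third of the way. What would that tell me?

I first want to know what separates the kinase A-site mutant from the intact construct, apart from the binding site. They share the host cells, tag, transfection, sorting and starvation, so those stresses should largely cancel. Transfected DNA can itself induce Cxcl10, but that exposure is also shared, and the GFP-only and vehicle wells would reveal a substantial contribution.

Protein abundance is the difference that might not cancel. Could the deletion destabilise SSeCKS enough to lose two-thirds of the rescue? That would probably take a substantial drop in level. SSeCKS is a very large, mostly disordered scaffold that binds its partners through short motifs, so removing about 15 residues is unlikely to unfold anything on which its stability depends. Sorting on the fused GFP also selects cells that are making the protein, and a badly depleted mutant should look dimmer. The working Src-site mutant shows that a deletion of this size can be tolerated, although it cannot vouch for a different position. I would use the same fluorescence gate for all three fusions and confirm comparable full-length protein at harvest, but I don't expect instability to explain this result.

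So I would read it as good evidence that the kinase A-binding site is needed for full restoration of the Cxcl10 response to interferon-gamma, most likely because SSeCKS must anchor the kinase. The Src-binding site is dispensable for this readout at these expression levels. The remaining third of the rescue suggests that some activity is independent of anchoring, or that a little kinase association persists. The experiment would not tell me which substrate matters, or whether the effect is on Cxcl10 production or release.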